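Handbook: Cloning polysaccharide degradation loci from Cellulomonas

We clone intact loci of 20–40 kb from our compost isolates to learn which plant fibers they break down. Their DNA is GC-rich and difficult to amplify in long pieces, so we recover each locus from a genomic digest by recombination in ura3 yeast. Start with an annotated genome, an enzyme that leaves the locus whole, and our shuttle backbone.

1. Include the outer genes' complete upstream regions, because clipped promoters can silence a locus.
2. Amplify about 1 kb at each boundary, within the restriction fragment. Hooks of 50 bp are cheaper but may capture nothing.
3. Join the ADH1 promoter to URA3 through a short linker containing a site found nowhere else in the construct. This gap tolerates only about 130 bp, so the arms cannot go here.
4. Assemble left arm, whole cassette and right arm into a cassette-free backbone, preserving genomic order and orientation. This step matters most, because it allows long homology together with counter-selection. Long arms alone give mostly empty vector.
5. Cut the linker, and transform spheroplasts with 0.1–0.2 µg vector and 2–4 µg digest.
6. Select for the backbone marker on 1 mg/ml 5-fluoroorotic acid (5-FOA). Reclosure restores URA3 and kills the cell, while capture deletes it.
7. Check both ends and the middle by PCR, then digest recovered plasmids, since this design's success rate is not established. If empty vectors dominate, test whether the uncut construct confers 5-FOA sensitivity.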